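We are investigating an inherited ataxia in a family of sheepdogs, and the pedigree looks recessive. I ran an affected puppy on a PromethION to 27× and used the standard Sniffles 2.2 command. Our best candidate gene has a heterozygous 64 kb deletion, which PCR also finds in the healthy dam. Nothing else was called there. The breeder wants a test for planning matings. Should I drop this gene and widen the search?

First plot the puppy's binned depth across the gene and a few megabases either side. Copy number is twice local depth divided by the diploid baseline. Until then the genotype is undetermined, because Sniffles' coverage filter could have kept the dam's deletion while rejecting a larger one from the sire.

Next, rerun with `--long-del-coverage 1.5`, which can restore such a deletion, and verify new calls against depth and junction reads. Follow up stretches with three or four copies even without a call, since large gains can escape both tuning and realignment.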